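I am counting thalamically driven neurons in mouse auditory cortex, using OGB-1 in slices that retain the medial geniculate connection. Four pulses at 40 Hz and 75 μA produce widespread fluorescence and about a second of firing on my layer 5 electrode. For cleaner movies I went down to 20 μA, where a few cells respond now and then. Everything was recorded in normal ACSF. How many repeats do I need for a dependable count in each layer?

That second of firing far outlasts your train, which marks it as an UP state, a recurrent network burst. Such bursts often need less current than direct spiking, probably because a few excitable deep cells can ignite them. At 20 μA you have probably lost most direct targets, and repeats cannot recover cells that never fire. This ordering has limited support, so compare both thresholds while patching.

Return to 75 μA and verify that it evokes bursts consistently. Switch to phosphate-free, sulfate-free ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂. Proceed only if the bursts stop and the early layer 4 field potential is preserved. If they persist, reduce the current and retest both solutions.

Collect at least nine trials without bursts in the high-divalent bath. Average them, score ΔF/F above three baseline standard deviations over about 130 ms, and wash out to verify recovery.

Expect a sparse map, particularly in layers 2/3, with some targets hidden by the raised spike threshold. Before calling responders monosynaptic, patch several for latencies below 10 ms and jitter below 1 ms.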